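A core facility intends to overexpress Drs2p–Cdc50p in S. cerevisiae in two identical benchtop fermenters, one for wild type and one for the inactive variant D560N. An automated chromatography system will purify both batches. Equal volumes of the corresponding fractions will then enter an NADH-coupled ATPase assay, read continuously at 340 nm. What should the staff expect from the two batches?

Absorbance falls as ATP is hydrolysed, so each slope reflects both the amount of enzyme and its activity.

**1. Will the fractions be comparable?**

They will not. D560N expresses very poorly, leaving far less of both subunits, so its shallower slope comes from an unmatched sample.

**2. Which mutant would match?**

The dephosphorylation mutant E342Q gives wild-type yield. With phosphatidylserine present, expect a background slope that PI4P does not detectably steepen.

**3. What should change?**

Use the second fermenter for E342Q and Cdc50p on one plasmid, purify identically, and record traces with and without PI4P.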